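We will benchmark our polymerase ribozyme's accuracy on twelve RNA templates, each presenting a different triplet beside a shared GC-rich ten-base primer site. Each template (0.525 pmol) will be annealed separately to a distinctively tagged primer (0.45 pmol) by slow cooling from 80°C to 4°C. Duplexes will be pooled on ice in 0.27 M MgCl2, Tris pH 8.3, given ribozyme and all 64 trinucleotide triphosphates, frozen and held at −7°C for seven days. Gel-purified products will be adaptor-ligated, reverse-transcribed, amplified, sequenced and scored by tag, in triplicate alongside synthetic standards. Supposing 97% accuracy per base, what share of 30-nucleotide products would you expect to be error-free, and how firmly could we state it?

The ribozyme adds a trinucleotide to a template-bound primer, and the primer's tag identifies which triplet should have been added. Scoring therefore depends on primers staying with their original templates. Swapping would inflate the error rate, but a GC-rich ten-base RNA duplex in this much magnesium, at or below 0°C, should have a lifetime far beyond a week. Templates are in slight excess, leaving little free primer, and the spare templates have no obvious toehold for displacement. Separate annealing followed by cold pooling should preserve the assignments, while the synthetic standards measure errors introduced during readout.

With 97% accuracy per base and independent errors, the error-free share of products with 30 newly copied nucleotides is 0.97^30, or about 40%.

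That figure is sensitive to the input: 96% gives about 29%, and 98% gives about 55%, so carry the triplicate uncertainty through the calculation. It also extrapolates from single additions of twelve triplets to ten successive additions. State it as a projection of roughly 40% error-free products, assuming similar accuracy along the strand.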